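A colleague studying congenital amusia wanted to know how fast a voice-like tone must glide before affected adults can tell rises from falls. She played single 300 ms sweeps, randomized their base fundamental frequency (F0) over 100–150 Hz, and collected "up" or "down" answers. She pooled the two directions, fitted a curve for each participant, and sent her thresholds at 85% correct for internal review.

These thresholds may partly reflect how high the tones sounded. Listeners lean toward "up" for high sounds even when randomization makes height uninformative. Fast falls begin high and can be mislabeled, flattening the pooled curve just where the 85% point is read. Fitting a constant bias will not repair this.

Replot each direction separately. Opposite slopes against base F0, or falls getting worse as they steepen, would reveal the problem.

For new sessions, make both sweeps cover base to base × 2^(rate × 0.3), with rate in octaves/s. Play one as a reference, then both in random order, and ask which was different. With the range shared, height has little influence. Fit each direction with generous room for lapses, and report the rate where z(P_rising) + z(P_falling) = 0.77, with z the inverse normal function and P the fitted accuracy.

This measures discrimination only. If naming direction is essential, retain the original task with that lower criterion. Support for this advice is thin and comes from other listeners, so keep the diagnostic plots either way.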